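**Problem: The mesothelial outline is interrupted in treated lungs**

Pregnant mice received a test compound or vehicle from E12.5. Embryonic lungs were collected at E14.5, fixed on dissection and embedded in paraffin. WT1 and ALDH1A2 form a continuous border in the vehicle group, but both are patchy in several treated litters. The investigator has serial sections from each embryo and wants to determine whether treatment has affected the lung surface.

Measure the marker-positive share of the surface in both groups, using the vehicle lungs as the standard for normal. These markers become doubtful when embryonic lungs spend about a week in air-liquid interface culture. In that setting, WT1, ALDH1A2 and KDR can fail even in controls, while EMCN, ACTA2, TAGLN and POSTN remain usable. The present lungs developed in the embryo and were fixed on dissection, so that concern does not apply. The continuous vehicle border also shows that the stains work.

1. Choose sections from matching lobes and comparable depths, taking several from each embryo.
2. Stain treated and vehicle material in the same run. Include a section without primary antibody to judge background, and keep imaging settings constant.
3. Set the threshold for positive staining from the controls, then code the images so that the scorer cannot identify the groups.
4. Exclude folds, tears and edges cut during dissection, applying the same rule throughout.
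5. Trace the remaining outer surface and the portions bearing positive cells. WT1 is nuclear, so decide beforehand how to treat the normal spacing between nuclei. For each marker, calculate percentage coverage as 100 times the positive length divided by the assessable length.
6. Average the sections for each embryo and the embryos for each litter. Compare groups with the litter as the experimental unit, because the compound was given to the mother.
7. Examine the unstained stretches on adjacent sections with a routine histological stain to see whether a surface cell layer is present.

A reproducible reduction across treated litters can be reported as a treatment effect on mesothelial marker coverage. Describe it as cell loss only if the histology supports that reading.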